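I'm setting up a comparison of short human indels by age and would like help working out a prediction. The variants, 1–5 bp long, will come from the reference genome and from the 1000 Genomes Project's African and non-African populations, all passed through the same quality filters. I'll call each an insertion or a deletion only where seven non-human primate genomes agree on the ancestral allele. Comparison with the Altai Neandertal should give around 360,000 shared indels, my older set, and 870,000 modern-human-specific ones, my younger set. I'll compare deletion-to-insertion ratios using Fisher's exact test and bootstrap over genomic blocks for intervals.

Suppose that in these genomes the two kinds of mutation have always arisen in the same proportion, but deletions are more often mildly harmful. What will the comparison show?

Ancestral assignment is the sensitive step, because a wrong call turns an insertion into a deletion, and recurrent indels in repeats make that possible. Here it would require all seven primates to agree on the wrong state, which should be uncommon and is unlikely to overturn the comparison.

Expect a lower deletion-to-insertion ratio in the Neandertal-shared set than in the modern-human-specific set. Mildly harmful deletions can persist for a while as young, rare variants, but are less likely to survive long term or reach fixation. Deletions may still outnumber insertions in both sets. With your counts, even a difference of a few percent should be detectable, with the block-bootstrap interval giving the more realistic uncertainty.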